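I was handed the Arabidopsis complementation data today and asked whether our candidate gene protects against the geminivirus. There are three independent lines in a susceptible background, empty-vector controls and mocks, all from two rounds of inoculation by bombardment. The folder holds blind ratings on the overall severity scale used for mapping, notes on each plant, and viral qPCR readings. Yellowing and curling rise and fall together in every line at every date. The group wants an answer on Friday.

Could the overall rating hide anything? That happens when a single gene relieves one symptom while another stays at control levels and holds the score up, despite a large drop in virus. Here the two symptoms move together, including in the transgenic lines, so one number represents both fairly. Rescoring would add nothing. I will keep the mapping scale, compare each line with the empty-vector controls using Mann–Whitney tests corrected for multiple comparisons, and check that lower ratings come with less viral DNA across independent lines in both rounds.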